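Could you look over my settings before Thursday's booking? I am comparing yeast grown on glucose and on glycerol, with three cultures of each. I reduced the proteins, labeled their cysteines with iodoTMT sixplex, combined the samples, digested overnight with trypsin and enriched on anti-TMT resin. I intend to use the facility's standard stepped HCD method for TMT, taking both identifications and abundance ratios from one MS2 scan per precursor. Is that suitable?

Yes, go ahead with the standard method. Reporter yield becomes a problem when iodoTMT-labeled proteins are fragmented intact, because they need much more energy to release reporters than to give useful sequence ions. That calls for separate identification and quantification scans. Your trypsin step means the precursors are peptides, which normally supply both kinds of ion in one stepped HCD spectrum, so a second scan would mostly cost time. Search with iodoTMT on cysteine, apply your usual signal and co-isolation filters, normalize the channels, and compare the two carbon sources.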